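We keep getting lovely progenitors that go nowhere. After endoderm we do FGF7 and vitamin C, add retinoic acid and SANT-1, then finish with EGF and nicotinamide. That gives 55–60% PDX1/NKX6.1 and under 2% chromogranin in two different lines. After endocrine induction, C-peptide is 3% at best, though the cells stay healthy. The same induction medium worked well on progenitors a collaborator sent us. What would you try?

I would add BMP inhibition after endoderm, since your recipe lists none. Without it, PDX1/NKX6.1 cells can carry an intestinal program and make few endocrine cells. Your induction medium works on other progenitors, and low chromogranin is no reassurance. Co-stain CDX2 at the end of stage 4 and score it within the PDX1/NKX6.1 gate, since good cultures can have CDX2 elsewhere.

Split one endoderm batch four ways: your current recipe, 50 ng/mL Noggin throughout stages 2–4 (my first choice), LDN193189 at 100–200 nM from the retinoic acid step onward, and Noggin with EGF and nicotinamide withdrawn for the last two days. The last arm tests my second suspect, which is that prolonged growth signaling holds the cells as progenitors. Check both lines, since early Noggin can reduce progenitor numbers. Keep retinoic acid brief at the high dose, about two days at 1–2 µM, because longer exposure with BMP inhibition favors early polyhormonal cells.

Put everything through the same induction alongside your collaborator's cells. Measure NEUROG3, NEUROD1 and NKX2.2 around days 2–4, then choose on final C-peptide/NKX6.1. CDX2 is a warning rather than a proven cause, and LDN in stage 2 alone can lower it without improving yield. Don't reject an arm because progenitor chromogranin rises a little.

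If your collaborator's cells were aggregated or replated and yours weren't, match that too, because spread, adherent cells resist endocrine commitment. Aggregation or 1 µM latrunculin A for the first 24 hours of induction can help. If nothing responds, run their full progenitor protocol on your lines.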